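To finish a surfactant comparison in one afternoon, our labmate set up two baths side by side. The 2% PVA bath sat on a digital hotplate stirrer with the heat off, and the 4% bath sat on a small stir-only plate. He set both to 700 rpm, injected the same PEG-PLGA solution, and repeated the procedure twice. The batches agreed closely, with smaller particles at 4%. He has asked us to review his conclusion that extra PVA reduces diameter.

He should repeat the comparison on one stirrer before crediting the PVA. Two models at the same setting can produce mean diameters about a third apart, which can exceed the effect of doubling an already ample surfactant concentration. Here, PVA and stirrer changed together, so no analysis can separate them.

The matching displays do not establish equal agitation, which may depend on the motor, magnetic coupling and plate design. Close replicates are no defense, because all batches from one plate share its bias. Diameter does vary roughly as 1/rpm, but finding that the implied speed mismatch is unbelievable would not clear the equipment either.

I would ask him to proceed as follows.

1. Choose one stirrer and keep the vessel, bar and needle fixed, since bar length and needle width also affect size.
2. Establish a reference formulation with three independent batches and at least 200 measured particles, and repeat it after any hardware change. Make the other formulation in the same way.
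3. If he needs both stirrers, run both PVA levels on each. With one mean per batch, fit log(mean diameter) = formulation + stirrer + interaction.
4. Confirm that the PVA effect appears within each stirrer, and report it separately if its magnitude differs.
5. To rescue the existing data, repeat at least one PVA level on the other stirrer. Until then, report the sizes and state that both factors changed, even though the trend fits theory.
6. If he then wants a particular size, tune speed and polymer concentration first. Test several PVA levels and inspect shape, since too little surfactant can give large, rough particles.

The evidence for stirrer bias is narrow, and its cause has not been measured. He cannot apply a correction factor or assume that hotplates give larger particles. His own repeats will show the direction and magnitude at his speed and viscosity.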